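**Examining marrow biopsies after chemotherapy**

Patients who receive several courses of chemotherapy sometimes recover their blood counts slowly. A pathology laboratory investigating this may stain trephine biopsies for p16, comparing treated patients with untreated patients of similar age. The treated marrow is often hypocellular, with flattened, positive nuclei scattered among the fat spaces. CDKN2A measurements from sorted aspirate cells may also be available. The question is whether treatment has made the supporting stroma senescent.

A flattened nucleus beside a fat space may belong to the adipocyte itself. Counting all such nuclei as stromal can therefore turn a gain in fat into apparent stromal senescence. Aspirate qPCR offers no check on this, because mature adipocytes mostly float away or rupture during preparation.

Identity must be established in the tissue. Label p16 together with perilipin and a validated stromal marker such as LepR, and use optical sections to determine which cell contains each nucleus. Keep separate tallies for adipocytes, perilipin-negative stroma and other cells. In every biopsy, record the total and positive cells of each type per marrow area.

Two ratios follow. A type's share is its positive count divided by all positive cells, and its rate is its positive count divided by its own total. If adipocytes become more numerous while rates stay constant, the marrow has changed in composition. Only a raised stromal rate supports the proposed interpretation, and functional senescence still requires separate tests.

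In repeatedly injured mouse marrow, the stromal lineage's signal lies mainly in adipocytes. That evidence is narrow, so human proportions must be measured directly.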